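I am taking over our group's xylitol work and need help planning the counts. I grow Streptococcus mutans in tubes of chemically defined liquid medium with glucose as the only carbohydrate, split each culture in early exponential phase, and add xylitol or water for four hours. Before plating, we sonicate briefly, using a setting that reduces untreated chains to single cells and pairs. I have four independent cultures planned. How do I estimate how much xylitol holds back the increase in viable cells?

Your existing sonication setting is a sound choice, and a standard viable count will answer the question.

I did consider whether xylitol would make the treated samples harder to separate. That happens in established biofilms grown with sucrose, where stress induces a lectin that appears to bind cells to the glucan matrix. There, a setting chosen on controls can leave treated cells in lumps and overstate the effect, so dispersal has to be calibrated on the most resistant condition. Your cells are growing in defined liquid medium on glucose. They need sucrose to make those glucans, and you are supplying no dextran, so the lectin has no such matrix to grip.

Here is the plan:

1. Sample each culture at the moment you split it, and process that sample immediately to get the starting count.
2. Add xylitol to one half and an equal volume of water to the other. Incubate them side by side.
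3. After four hours, mix each tube thoroughly and withdraw equal volumes.
4. Keep the samples cold and apply your normal chain-breaking sonication, just as for the starting samples.
5. Dilute in tenfold steps and spread 100 µl from three neighboring dilutions on duplicate plates without xylitol.
6. After about two days, choose the dilution giving roughly 30 to 300 colonies. Multiply the average by the dilution factor and by ten to obtain CFU/ml.
7. For each half, calculate the net increase as log10(final count ÷ starting count).
8. Subtract the xylitol increase from the water increase within each culture, and report the average of the four differences with its confidence interval.

A smaller but still positive increase means xylitol restrained net growth. A final count clearly below the starting count indicates a loss of culturable cells.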